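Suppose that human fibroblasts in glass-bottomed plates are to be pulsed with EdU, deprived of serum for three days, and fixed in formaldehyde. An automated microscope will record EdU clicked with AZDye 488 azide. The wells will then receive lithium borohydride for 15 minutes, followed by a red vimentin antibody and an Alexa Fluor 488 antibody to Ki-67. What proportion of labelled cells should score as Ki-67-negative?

A negative score here requires an earlier signal in the same detector to have been wiped out. Aggressive treatments are often less thorough than they sound, especially when the thing detected is plentiful or fixed in place. Alkaline lysis, for instance, should leave bacterial DNA single-stranded and useless for transposase-based sequencing. Some purified alkaline extracts of tuberculosis cultures nonetheless sequence well, by a mechanism still unknown.

In the fibroblasts, the treatment is borohydride and the possible survivor is dye attached throughout the replicated DNA. Any remainder would lie exactly where Ki-67 is measured. The negative fraction could then fall nearly to zero, falsely suggesting that starvation had failed.

Clicked AZDye 488 is known to stay bright through repeated borohydride in mouse paraffin sections, where similar antibody dyes bleach. Cultured cells need their own test. Process one clicked well without the Ki-67 antibody and count the EdU-positive nuclei that exceed the Ki-67 threshold. Successful bleaching should leave essentially none. Until that is shown, give Ki-67 another channel, or image it before the click, bleaching at 1 mg/mL for 15 minutes and confirming its loss before adding the azide.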